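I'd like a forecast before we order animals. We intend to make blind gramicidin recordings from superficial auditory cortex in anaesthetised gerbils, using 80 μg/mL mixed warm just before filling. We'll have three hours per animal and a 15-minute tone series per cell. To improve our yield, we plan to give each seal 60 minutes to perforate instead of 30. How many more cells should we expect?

Possibly fewer. You are extending a deadline without knowing when the successes occur, and paying for it out of a fixed session. An extension only gains the attempts that finish during the added time, whereas every outright failure is charged for all of it.

Both your figures are in the range used for slices. In the cortex of living mice, your recipe produces usable patches within about 10 minutes, and seals still above 100 MΩ series resistance at that stage reportedly never become usable. If gerbils match, doubling the wait would gain nothing and raise the waste from 20 to 50 minutes per failure. I can't promise that they match, since this is an unexplained observation from a single laboratory.

Use your first animals to check. Log resistance every 30–60 seconds after gigaseal, plot every attempt, and stay with a few slow patches to learn their fate. If the mouse pattern holds, the good ones should settle below 100 MΩ early and the others should remain unusable. In that case, cut the allowance to 10 minutes and spend the time saved on new cells.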